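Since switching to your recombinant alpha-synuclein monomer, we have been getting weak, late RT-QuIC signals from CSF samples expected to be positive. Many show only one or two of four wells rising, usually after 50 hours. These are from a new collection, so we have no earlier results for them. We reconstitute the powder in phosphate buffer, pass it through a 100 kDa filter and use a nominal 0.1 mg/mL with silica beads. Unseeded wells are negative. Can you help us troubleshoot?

My first suspicion is too little monomer after filtration, since incompletely dissolved or aggregated powder stays on a 100 kDa filter. However, both the monomer and the samples are new, so either could be responsible.

Measure A280 before and after filtering, using about 0.41 for 1 mg/mL untagged human synuclein over 1 cm. Do this on the stock, as the working solution is too dilute to read well, and make up 0.1 mg/mL from the measured value. If much is lost, dissolve a fresh vial gently on ice at about 1 mg/mL and use it immediately after filtering. Check also whether salts in the powder change your final buffer, because pH and NaCl strongly affect lag time.

The most informative next plate compares old and new monomer at matched concentrations, each with a previously positive CSF, a fibril dilution series, negative CSF and a few new samples. If known positives are slow only with ours, send us the lot number and curves, and try another lot. Without old monomer, compare against your historical control times.

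If known positives work, look at the collection. Blood contamination, repeated thawing and low seed levels can all weaken or delay signals. Check red cell counts, since even invisible blood can add hours. In some assays CSF itself slows seeding, to a degree that varies between donors, probably in part through lipoproteins. Spike several samples with the same fibril dose and test them neat and diluted 1:2 and 1:4, alongside spiked buffer, since improvement on dilution indicates inhibition.

Meanwhile, treat one or two late wells as inconclusive and repeat those samples, allowing a longer run with negative CSF alongside.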